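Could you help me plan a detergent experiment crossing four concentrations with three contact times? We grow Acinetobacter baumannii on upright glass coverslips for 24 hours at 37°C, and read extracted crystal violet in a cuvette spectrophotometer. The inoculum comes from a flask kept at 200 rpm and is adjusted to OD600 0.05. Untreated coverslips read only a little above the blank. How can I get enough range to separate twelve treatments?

Take the starter flask off the shaker first. A static starter gives much more biofilm on glass at 24 hours, even at the same inoculum OD. Dilution matches turbidity, but the cells' growth history carries over.

Put a fresh colony into low-salt LB and leave it still at 37°C for about 24 hours. Mix only at harvest, then promptly dilute in fresh medium, using starter volume = 0.05 × final volume / measured OD600. Avoid any shaken subculture, which could undo the benefit. Grow and stain the coverslips as before.

The size of the gain is uncertain and strains vary, so run a pilot before filling your grid. Prepare at least three independent starters each way, matched for age and diluted to the same OD. Divide the blank-corrected static reading by the blank-corrected shaken reading, and check that scatter is small beside the treatment differences you care about.

Then use static starters for all twelve treatments and their controls. Keep vessel, volume and age fixed, and report them along with the absence of shaking.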